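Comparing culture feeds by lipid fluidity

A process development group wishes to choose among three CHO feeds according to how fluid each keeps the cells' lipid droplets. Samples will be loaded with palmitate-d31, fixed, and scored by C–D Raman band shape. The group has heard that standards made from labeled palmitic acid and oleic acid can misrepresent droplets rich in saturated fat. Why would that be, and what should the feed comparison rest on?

These standards respond to mixing ratio, yet none reproduces the ordered droplet band of palmitate-loaded, fixed HeLa cells. The mismatch is firmer than its explanation, for which uneven mixing is one candidate. Phospholipid mixtures of DOPC/DPPC-d62 at 0–8 encompass almost all the HeLa spectra, with loaded droplets resembling nearly pure DPPC-d62.

To learn whether CHO cells follow suit, overlay their most and least ordered droplets on both series under assay conditions. Where the phospholipids match, rank feeds by fitted DOPC/DPPC-d62 ratio, counting droplets outside the series as out of range.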